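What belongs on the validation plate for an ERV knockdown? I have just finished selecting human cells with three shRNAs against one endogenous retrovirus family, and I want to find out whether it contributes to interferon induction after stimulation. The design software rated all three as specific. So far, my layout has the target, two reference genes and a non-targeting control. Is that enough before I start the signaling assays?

Add about five other ERV families to that first plate, chosen because your cells express or induce them. Include distant families with no match to your shRNAs. ERV double-stranded RNA activates interferon and NF-κB, which can drive ERV promoters, so removing one source might lower others. Design software cannot see that, and your layout would credit the whole effect to one family. The evidence for such decreases is narrow and feedback is unconfirmed, so test it in your cells.

1. Align and cluster each family's copies, put primers in each cluster's least variable region, and verify that they cannot amplify your target.
2. Run each shRNA separately, with and without stimulation, including no-reverse-transcriptase controls.
3. Subtract the reference Ct from each family's Ct, then subtract the same difference for the matching non-targeting control. This is ΔΔCt, and 2^(−ΔΔCt) is the fraction left.

Count a family as unaffected only when its confidence interval rules out a meaningful decrease. If all pass, report specificity among those tested. If others fall, attribute any phenotype to lowering several families by targeting one.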